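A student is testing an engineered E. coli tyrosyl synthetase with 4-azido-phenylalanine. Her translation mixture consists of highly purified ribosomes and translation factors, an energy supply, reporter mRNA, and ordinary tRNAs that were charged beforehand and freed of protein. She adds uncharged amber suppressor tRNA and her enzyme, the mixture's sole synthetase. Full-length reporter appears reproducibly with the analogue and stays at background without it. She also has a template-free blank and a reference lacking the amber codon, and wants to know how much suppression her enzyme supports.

Start from how the signal arises. The suppressor can decode the amber codon only after something has attached an amino acid to it. Removing the analogue tests whether that step needs the analogue, but says nothing about the catalyst.

Let C be the complete signal, H the signal with only the added synthetase left out, and R the reference, all with the blank subtracted. Total suppression then separates into a baseline and a gain from adding enzyme:

C/R = H/R + (C − H)/R.

In a crude extract such as tobacco BY-2, H can be substantial with this azide, apparently because resident synthetases load it onto the suppressor. Both terms then vanish without the analogue, so H has to be measured before the added enzyme gets any credit.

This student's mixture has no resident synthetases. Her suppressor starts uncharged, and without her enzyme nothing could load it. Her analogue-free reaction also shows that other readthrough is negligible. H is therefore effectively zero, and the gain reduces to C/R.

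Her ordinary comparison is valid. She should conclude that the enzyme drives suppression and report C/R as the yield relative to the reference.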